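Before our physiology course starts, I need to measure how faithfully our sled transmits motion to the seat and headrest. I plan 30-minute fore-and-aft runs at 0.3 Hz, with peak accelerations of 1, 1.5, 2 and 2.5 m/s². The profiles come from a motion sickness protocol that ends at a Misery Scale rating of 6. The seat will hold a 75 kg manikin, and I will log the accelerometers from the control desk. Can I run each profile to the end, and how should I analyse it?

Yes, run each profile for the full 30 minutes. These settings call for special preparation when a person rides with covered eyes. Over several sessions, something like one adult in four will have an episode of retching or vomiting within half a minute of reporting 6, despite that rating meaning only mild nausea. Your seat holds a manikin and you remain at the desk, so nobody receives the stimulus. You need no symptom cutoff, nausea questions or sickness supplies.

Treat this as a standard mechanical measurement.

1. Secure the manikin in the normal seated posture, and record the harness and headrest settings. Clear the track and test the emergency stop.

2. Confirm that the sled has enough travel. For a sinusoid, displacement amplitude is peak acceleration divided by (2πf)². At 2.5 m/s² and 0.3 Hz, you need about 0.70 m on each side of centre, plus clearance.

3. Mount calibrated accelerometers on the sled base, seat and headrest. Choose sensors that respond accurately at 0.3 Hz, align their axes, and record them on a common clock.

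4. Ramp up smoothly, hold the profile for its whole duration, and ramp down. Repeat each amplitude three times, reseating the manikin between runs to assess repeatability.

5. Discard the ramps and fit a 0.3 Hz sinusoid to each channel. Divide the seat and headrest amplitudes by the base amplitude to obtain transmissibility, and subtract the base phase to obtain each phase shift. A ratio near one with little phase shift indicates faithful transmission.

6. Inspect the spectra for harmonics and rattles. Compare the first and last five minutes for drift as the drive warms up.

Shortening the runs to imitate a volunteer's early exit could hide that drift. Go ahead with all four amplitudes at full length, using the rig's usual mechanical limits as your stopping criteria.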